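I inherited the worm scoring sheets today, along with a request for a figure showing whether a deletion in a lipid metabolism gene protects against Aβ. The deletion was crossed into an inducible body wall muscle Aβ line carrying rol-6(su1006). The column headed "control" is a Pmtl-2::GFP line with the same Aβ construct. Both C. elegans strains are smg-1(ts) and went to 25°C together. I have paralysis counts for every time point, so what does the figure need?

If I just overlay these curves, I could credit the deletion with a delay that comes with the marker. I would have guessed that Rollers succumb sooner, but they paralyze later than their intestinal GFP counterparts.

So I need the Roller Aβ parent, without the deletion and with the same smg-1 background. I'll thaw it and assay it beside the mutant at least three times, taking mutant minus parent for the time to 50% paralysis in each run. No standard offset can rescue the old sheets, so the figure must wait.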